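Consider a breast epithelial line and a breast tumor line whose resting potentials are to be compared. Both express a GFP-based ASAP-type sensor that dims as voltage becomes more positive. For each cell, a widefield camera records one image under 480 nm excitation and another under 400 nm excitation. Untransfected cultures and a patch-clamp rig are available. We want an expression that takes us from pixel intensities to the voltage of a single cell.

Each image sums light from surface sensor, internal sensor, and background. After background subtraction, a whole cell gives (M480 + I480)/(M400 + I400), where M denotes membrane and I denotes interior.

Internal sensor can be bright at 400 nm with I480 near zero, probably because acidity favors the neutral chromophore. Writing R = M480/M400 and c = I400/M400, the measured ratio becomes R/(1 + c).

Any positive c therefore imitates depolarization. Untransfected cultures cannot supply c because they lack sensor, and one calibration cannot cancel it because it differs between cells.

We must instead make c approach zero by choosing pixels. Mark the narrow rim at 480 nm, reject sections touching internal spots at 400 nm, and divide the background-subtracted means from those identical pixels.

Using the same selection, optics, and buffered pH, fit clamped cells to R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Rearranging gives V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], usable away from the plateaus.

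Evidence for this selection is qualitative, from rEstus in HEK293T cells, so check in each line whether including more interior lowers the ratio.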